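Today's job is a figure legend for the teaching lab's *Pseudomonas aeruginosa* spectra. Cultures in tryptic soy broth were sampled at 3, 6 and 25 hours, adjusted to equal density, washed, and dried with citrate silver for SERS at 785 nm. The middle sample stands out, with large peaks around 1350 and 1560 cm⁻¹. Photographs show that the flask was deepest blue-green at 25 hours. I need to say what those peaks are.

My candidate is pyocyanin, even after washing. Cells apparently spill their contents as they dry, and what they hold at harvest need not track what has built up in the flask. Pigment could thus dominate at 6 hours and barely register at 25, so the photographs cannot rule it out.

That mechanism is only inferred, so I will check. I'll match the whole pattern against pyocyanin and nucleobases on our silver, then examine the filtered last wash and supernatant from an undried cell–colloid mixture. If only dried cells give matching bands, I'll write "pyocyanin, probably released during drying".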